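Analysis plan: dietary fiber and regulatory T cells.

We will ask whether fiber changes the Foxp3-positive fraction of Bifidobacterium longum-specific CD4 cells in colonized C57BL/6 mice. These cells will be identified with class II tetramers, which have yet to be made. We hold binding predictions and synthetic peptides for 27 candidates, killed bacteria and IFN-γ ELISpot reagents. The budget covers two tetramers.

The endpoint requires a naturally presented epitope, so we will select candidates by peptide immunization followed by bacterial recall. Immunizing with bacteria could leave useful specificities too scarce to count.

Three pools of nine will be injected in LPS and incomplete Freund's adjuvant, alongside adjuvant-only controls. Day 12 CD4 cells, supplied with irradiated naive splenocytes, will be recalled separately with three-peptide subpools, titrated whole killed bacteria, no antigen, irrelevant peptide and ConA. Promising subpools, then single peptides, will go into new mice, because bacterial recall cannot identify the responsible pool member.

For each mouse, net response will equal antigen spots minus no-antigen spots. Candidates will advance only if net peptide and net bacterial responses both exceed the control values. The size of the peptide response alone will not determine rank.

This screen rests on evidence from one species and only demonstrates presentation from cultured bacteria. We will therefore magnetically enrich tetramer binders from mesenteric nodes after oral colonization. Foxp3 fractions will be compared between diets only if CD44-high CD4 binders exceed sham levels with minimal CD8 staining.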